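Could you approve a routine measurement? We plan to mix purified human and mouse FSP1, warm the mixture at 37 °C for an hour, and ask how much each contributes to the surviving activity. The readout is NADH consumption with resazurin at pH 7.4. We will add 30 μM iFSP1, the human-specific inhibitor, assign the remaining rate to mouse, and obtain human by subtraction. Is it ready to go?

Your subtraction treats an inhibitor as a switch that turns off one component and leaves the other alone. A compound can earn that reputation in cells and still show only a finite preference between purified proteins. Whatever it takes from the second component is then credited to the first.

You would undercount mouse activity and overcount human, perhaps concluding that the human enzyme tolerates warming better. Even a sample containing only active mouse enzyme would appear about 70% human.

This is because iFSP1, despite its selectivity in cells, inhibits isolated mouse FSP1 in your assay. The mechanism is unexplained, but the IC50 is approximately 13 μM, beside 0.33 μM for human. So change the plan before running it.

Titrate each enzyme alone across 0.01–100 μM, within solubility, at your working substrate concentrations. Choose the geometric mean of the IC50 values, probably near 2 μM. That should leave about 86% of mouse and 14% of human activity, so you must still correct for both. If your measured fractions remaining are M for mouse, H for human and R for the mixture, the human share of activity is (M − R)/(M − H). Check this on known mixtures before using the warmed samples.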